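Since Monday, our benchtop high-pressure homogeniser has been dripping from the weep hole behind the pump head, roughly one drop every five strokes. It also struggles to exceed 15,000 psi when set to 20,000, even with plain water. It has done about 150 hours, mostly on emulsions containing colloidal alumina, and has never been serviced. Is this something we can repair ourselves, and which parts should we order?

Yes, this is almost certainly a worn high-pressure plunger seal, usually replaceable in an hour or two. The weep hole drains whatever passes that seal, and 150 hours is a plausible life with abrasive alumina. Stop running it until repaired.

Give the manufacturer your model and serial number, and order:

- Two seal kits with backup rings and O-rings, plus any insertion tool, so you have a spare.
- Inlet and outlet check valve kits, since worn seats also lose pressure.
- A plunger, if inspection shows scoring, which would quickly ruin a new seal.

Flush with water, release the pressure and isolate the power and any air supply. Following the manual, withdraw the head straight, because ceramic plungers snap under side load. Photograph the seal orientation, use plastic tools and reassemble to the specified torque. Prime thoroughly, then raise the pressure gradually on water, keeping your hands away from leaks.

If the drip stops but pressure is erratic, reprime and then replace the check valves. If it is consistently low, suspect an eroded homogenising valve or interaction chamber. Call for service if the head is damaged or a new seal still leaks.

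In future, flush immediately after every run so alumina cannot dry on the plunger.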